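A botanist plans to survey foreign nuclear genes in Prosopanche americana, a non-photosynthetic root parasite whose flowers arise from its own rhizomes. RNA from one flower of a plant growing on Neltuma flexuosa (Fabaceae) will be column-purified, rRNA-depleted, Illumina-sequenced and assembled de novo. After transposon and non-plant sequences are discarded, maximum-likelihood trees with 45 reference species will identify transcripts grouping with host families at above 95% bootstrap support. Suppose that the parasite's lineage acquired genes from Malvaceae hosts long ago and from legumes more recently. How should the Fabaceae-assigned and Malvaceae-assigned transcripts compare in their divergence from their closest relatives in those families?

A horizontally transferred gene starts as a copy of the donor's sequence. The parasite's copy and the donor lineage's copy then accumulate substitutions independently, so the branch length separating them broadly reflects time since transfer.

Could host RNA in the extract masquerade as recent legume transfers? That would be a serious concern for a parasite whose flowers emerge directly from host tissue. Here, however, the flower grows from the parasite's own rhizome, away from the attachment to the Neltuma root, so there is no host tissue embedded in the sample to carry over. Any stray host transcripts should be scarce and recognisable as essentially identical to Neltuma sequences. They are unlikely to shape the comparison, and the current host could not supply the Malvaceae sequences at all.

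The Fabaceae-assigned transcripts should therefore be less divergent from their closest legume relatives, with shorter branches and higher sequence identity, often nesting near Neltuma or other mimosoids if these are among the references. The Malvaceae-assigned transcripts should show longer branches and more synonymous substitutions, and may attach deeper within that family or as its sister group. The distributions will probably overlap, because genes evolve at different rates and the sampled references vary in their closeness to the real donors, but average divergence should be greater for the older Malvaceae acquisitions.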